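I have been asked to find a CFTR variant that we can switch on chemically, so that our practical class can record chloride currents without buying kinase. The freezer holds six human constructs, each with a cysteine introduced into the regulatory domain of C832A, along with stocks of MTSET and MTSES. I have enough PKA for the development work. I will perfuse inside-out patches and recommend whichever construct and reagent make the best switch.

Ordinarily I would add reagent, wash, and credit any lasting change to the introduced cysteine. That could have me recommending a construct whose new cysteine does nothing. C832A still carries other native cysteines, and cytoplasmic MTSET raises its current two- to threefold with or without PKA. Before PKA, that rise outlasts washing, so a persistent tripling would not even prove labeling.

The MTSES can stay in the freezer. Just 50 µM inhibits this background strongly and irreversibly, and dividing by the remnant would be unreliable.

What I need most is plain C832A, recorded first. The evidence for these effects is thin and other labs' results are mixed, so I will check both on our rig, sparing a little MTSES for separate parent patches. Then every construct gets the same treatment.

1. I record for at least three minutes in 1 mM ATP without kinase.
2. I apply 50 µM MTSET to a plateau and see whether more adds anything.
3. I wash with ATP present, then add 75 nM PKA until the current levels off.
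4. After subtracting leak, I calculate F = I(after MTSET)/I(ATP alone) and A = I(after MTSET)/I(after PKA).

A candidate qualifies only if its F significantly exceeds the parent's. A good site might give ten- to twentyfold, though that is no cutoff. I need A too, since tiny baselines make F noisy, while general potentiation roughly cancels in A. Even a useful switch may reach only a third of the PKA current, or much less.

For the finalists, I will apply MTSET after PKA in fresh patches. Parent-like stimulation there would favor relief of inhibition without excluding direct stimulation. Before explaining the switch to students, I also want an alanine mutant to test the native side chain and a lysine mutant to mimic the adduct, remembering that lysine's effect need not come from charge.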